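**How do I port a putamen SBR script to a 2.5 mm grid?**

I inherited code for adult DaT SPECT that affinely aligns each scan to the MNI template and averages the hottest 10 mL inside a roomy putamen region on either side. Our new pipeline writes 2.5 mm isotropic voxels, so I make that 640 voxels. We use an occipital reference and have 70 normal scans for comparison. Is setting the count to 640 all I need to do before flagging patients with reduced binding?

**Accepted answer**

Your arithmetic is right, but 640 should be multiplied by a factor specific to each patient.

An affine transform enlarges every structure by its determinant, DET, which varies inversely with head volume. Real striata vary much less than heads do, following intracranial volume to a power of about 0.4. After alignment, their volume is therefore proportional to DET^0.6. A constant 640 picks out only the peak of a small-headed patient's enlarged putamen, while reaching into cooler tissue in a large-headed patient. An extra 0.2 in DET can lift a normal SBR by a tenth or more.

1. Obtain the matrix A that takes native millimeters to template millimeters. Strip out voxel-size scaling, and invert it if your software stores the reverse mapping.
2. Calculate DET = |det(A[:3,:3])|. For MNI, values usually run from about 0.9 to 2.0. Confirm that small heads sit at the high end, because getting this backward worsens the bias.
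3. Set **N = round(640 × DET^0.6)**. This is the change that matters most. At DET = 1.4, it gives 783 voxels per side.
4. Confirm that each mask holds comfortably more than your largest N, which would be 970 at DET = 2.0.
5. Calculate SBR = (mean of the N hottest voxels / reference uptake) − 1 for each putamen, and use the lower value.
6. Rebuild your normal limits. Normal values drop by around 10%, so the inherited cutoff would overcall disease.
7. Regress SBR on DET in your normals, before and after. Look for a weaker positive correlation, a narrower distribution, and cleaner separation from reduced scans.

Some correlation will probably survive, since the exponent comes from whole-striatum MRI in older adults and may undercorrect the putamen. The geometry should hold with an occipital reference, but direct support is limited to a whole-brain reference, so do not skip step 7.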